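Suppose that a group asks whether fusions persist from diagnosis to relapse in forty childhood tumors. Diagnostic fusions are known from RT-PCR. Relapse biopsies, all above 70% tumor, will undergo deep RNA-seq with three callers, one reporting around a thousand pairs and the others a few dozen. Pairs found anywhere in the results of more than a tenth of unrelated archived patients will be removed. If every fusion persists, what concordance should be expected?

Dilution by normal tissue is the familiar concern, but these biopsies are mostly tumor.

The weaker point is a background rate compiled without regard to who supplied each observation. One indiscriminate source can raise such a rate by itself, until a real finding is dismissed as routine noise.

Here the thousand-pair caller may scatter false reports of a true driver through the archive. Only the relapse samples face the resulting filter, so concordance can fall short of 100%, by an amount that depends on which pairs it miscalls. The shortfall would read as fusions lost during treatment.

Agreement should be assessed before frequency, with supporting callers recorded for archive and relapse samples alike. Require two of three in one sample, and calculate archive frequency from only those patients. Exempt known pathogenic pairs with two votes, and review their single-caller detections separately. Test the revised filter on confirmed positives, and before scoring any fusion as lost, look for it in each caller's unfiltered output.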